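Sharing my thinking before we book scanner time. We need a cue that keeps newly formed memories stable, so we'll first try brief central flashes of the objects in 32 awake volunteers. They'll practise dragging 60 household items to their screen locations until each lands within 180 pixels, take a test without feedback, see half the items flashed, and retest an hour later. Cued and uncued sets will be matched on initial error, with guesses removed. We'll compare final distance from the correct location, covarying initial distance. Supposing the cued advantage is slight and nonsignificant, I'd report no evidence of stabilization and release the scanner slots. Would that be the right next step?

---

The decision depends on whether stabilization would show up in distance from the correct location. Matching the sets and covarying initial error deal with unequal starting accuracy, and removing guesses reduces noise. An hour may allow little forgetting, and 32 volunteers could miss a small effect, but there is a more basic issue in what the cue would preserve.

Training accepts any placement within 180 pixels, so a volunteer can finish with a remembered location well away from the true one. Neither the test nor a central flash supplies a correction. If the flash reactivates the memory, it should reinforce that person's own version, including its error, and a perfectly stabilized memory would be just as wrong an hour later.

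Uncued memories might meanwhile wander without becoming much less accurate. An item placed 100 pixels left of the target and later 100 pixels above it has moved about 141 pixels, yet scores the same as one that never moved. Random drift does increase average error, but only slightly when the drift is small relative to the existing offset. Covarying initial distance cannot recover the discarded direction. A slight, nonsignificant advantage is therefore compatible with both an ineffective cue and real stabilization.

Releasing the slots on that result alone would be premature. The insensitivity follows from the geometry and is fairly certain, although whether the flashes work remains open. Specify now, as the primary measure of stability, the distance between each item's first and second test placements, compared between cued and uncued sets within participants. This needs no additional data. Keep the slots if cued items move reliably less, and release them if the confidence interval for that difference excludes a useful benefit. The planned analysis by itself would support only a report of no detectable gain in accuracy.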